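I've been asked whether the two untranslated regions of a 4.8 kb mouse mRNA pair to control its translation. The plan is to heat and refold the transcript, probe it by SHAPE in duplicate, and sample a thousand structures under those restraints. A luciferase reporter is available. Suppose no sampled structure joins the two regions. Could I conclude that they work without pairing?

What bothers me is that all thousand structures come through the same scoring rule. If a rule expects a property that some real cases lack, it misses the same ones however often I apply it. I remember this from pocket finding with FTMap. A probe-count cutoff that suits soluble proteins rejects real regulatory sites in receptors, probably because the probes get divided among competing spots.

My expected property is low reactivity. With the usual parameters, pairing is penalized above about 0.36. A helix that forms briefly, or with a protein's help, would probably be open or paired elsewhere in my tube. So the error would run toward a false "no". The evidence for this rests on one RNA, and I can't put a rate on it.

I could say only that the dominant refolded conformation seems to lack the contact. SHAPE restraints can hide functional pairings, and small parameter shifts may leave them hidden. I'll therefore also fold the entire sequence on thermodynamics alone, with unlimited pairing distance, and reserve reporter tests for its best unique helices. A reactive strand or a local hairpin won't count against them. For each, I'll look for a compensatory double mutant clearly above both singles and their product, all as fractions of wild type.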